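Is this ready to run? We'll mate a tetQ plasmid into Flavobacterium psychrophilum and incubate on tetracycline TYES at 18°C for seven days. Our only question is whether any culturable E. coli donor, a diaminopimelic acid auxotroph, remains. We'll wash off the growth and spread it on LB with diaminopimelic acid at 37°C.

You might fear missing a donor that needs a supplement, but your LB supplies it.

The first plate does resemble a troublesome design, in which growth under selection is read as gene transfer although unchanged cells can grow too. Tetracycline TYES can give hundreds of plasmid-free F. psychrophilum colonies by days 6–7, for reasons still unknown, which is why gentamicin is preferred for finding transconjugants.

Those colonies may well appear, but they mislead only if they enter your readout. This cold-water species cannot grow at 37°C, with or without a plasmid, so it cannot add to your donor count. Go ahead as written, and score the LB plates for E. coli.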